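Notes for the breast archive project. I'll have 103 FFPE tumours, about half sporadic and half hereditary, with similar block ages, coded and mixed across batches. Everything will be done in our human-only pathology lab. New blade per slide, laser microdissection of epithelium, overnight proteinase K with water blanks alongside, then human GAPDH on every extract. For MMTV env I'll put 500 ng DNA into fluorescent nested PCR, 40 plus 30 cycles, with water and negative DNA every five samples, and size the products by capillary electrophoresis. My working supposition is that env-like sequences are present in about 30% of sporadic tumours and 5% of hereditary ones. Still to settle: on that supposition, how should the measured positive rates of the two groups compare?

The sporadic group should come out clearly higher, at roughly 30% against 5%. That means about 15 positives against two or three, with 51 or 52 tumours in each group. A gap that size will usually be significant by Fisher's exact test, although the sixfold ratio will be imprecise with so few hereditary positives.

Mouse DNA carries endogenous MMTV, and 70 cycles could amplify a trace of it, so could contamination distort the comparison? There is little opportunity in a human-only lab using fresh blades and microdissected tissue. Reagent contamination or carryover frequent enough to matter would also appear in the extraction blanks or the negatives run every five samples. Because specimens are coded and mixed across batches, an occasional stray positive would be equally likely in either group and could neither create nor erase a 25-point gap.

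Fixation damage may lower both detection rates somewhat, but block ages are similar and GAPDH will identify failed extracts. I'll report positives among GAPDH-positive tumours for each group, with confidence intervals, expecting a severalfold excess in the sporadic tumours.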